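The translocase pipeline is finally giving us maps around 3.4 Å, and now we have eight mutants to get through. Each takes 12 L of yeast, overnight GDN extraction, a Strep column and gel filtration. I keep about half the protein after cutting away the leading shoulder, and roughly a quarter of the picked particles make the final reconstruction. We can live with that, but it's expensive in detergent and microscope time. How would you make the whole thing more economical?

I'd first test a shorter, cheaper extraction on wild type, because that step uses most of your GDN and the overnight incubation may be feeding the shoulder. Keeping a quarter of the picks is normal, so I'd expect bigger savings from smaller preps and shorter collections.

Split one batch of membranes and compare your current conditions with two hours in GDN, two hours in half as much GDN, and two hours in 1% DDM with 0.2% CHS, exchanged into 0.02% GDN on the Strep column. Judge by the yield of intact complex in the main gel filtration peak. DDM is much cheaper but can strip subunits and lipids, so try LMNG if it does, and confirm any switch with a short collection. If you currently extract whole lysate, pelleting membranes first and resuspending at 5 to 10 mg/mL total protein can cut the volume considerably.

Run the shoulder on blue-native PAGE too, since complexes can pair artificially in detergent. If it holds dimers and your translocase normally works singly, add a condition with 200 mM arginine (recheck the pH) from extraction through Strep elution, omitting it for gel filtration. Arginine probably weakens nonspecific contacts and could move part of that lost half into the main peak. It may not suit your complex, so compare the concentrated samples by blue-native PAGE and confirm by SDS-PAGE that every subunit remains.

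Next, work backward from the grids. Eight grids at 3 µL and 5 mg/mL use just 120 µg, so if you finish with a milligram, 3 or 4 L should do. Keep cutting any remaining shoulder, since yeast is cheaper than imaging aggregates. Run each mutant at 0.5 L first, and scale up only those that assemble properly, in order of biological interest.

At the microscope, screen on a cheaper instrument and load several mutants per session, using beam image shift and live processing. Reprocess a random quarter and half of your existing movies to see how many you need. If half gives 3.6 Å, that is plenty for a domain movement, and full collections can be reserved for mutants where side chains matter.

Finally, try a Topaz picker trained on your good particles, followed by heterogeneous refinement against your map and a few junk classes, which often recovers more from the same movies. Run an ab initio job for each mutant too, so you don't discard a new conformation as junk.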